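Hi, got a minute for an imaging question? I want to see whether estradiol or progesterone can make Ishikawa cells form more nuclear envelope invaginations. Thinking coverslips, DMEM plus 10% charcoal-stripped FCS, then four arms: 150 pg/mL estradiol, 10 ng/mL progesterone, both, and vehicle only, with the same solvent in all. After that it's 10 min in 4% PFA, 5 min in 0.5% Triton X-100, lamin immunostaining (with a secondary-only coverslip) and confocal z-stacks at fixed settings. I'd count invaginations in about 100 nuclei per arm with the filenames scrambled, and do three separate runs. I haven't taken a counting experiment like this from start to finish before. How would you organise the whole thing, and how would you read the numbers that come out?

Let's follow a cell through this. It leaves ordinary serum for stripped serum, and its steroid signalling subsides over a day or two. Could that deprivation make any response artificial? Stripping removes other small molecules too, but every arm shares the medium, and we are asking whether hormones can induce invaginations. A low background suits that question, provided the vehicle cells stay healthy. We'd choose phenol-red-free DMEM to keep weak estrogenic stimulation out as well.

Next the cell meets roughly 0.55 nM estradiol or 32 nM progesterone, both enough to engage their receptors. But can it hear the progesterone? Receptor levels vary among Ishikawa stocks and rise with estrogen, so we'd check receptor expression if that arm is flat. This wouldn't undermine a positive result.

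Finally the cell is rinsed and fixed. Could it lose its invaginations while waiting? A rinse lasting seconds is too short for hormone signalling to fade, so we just use warm isotonic buffer, fix promptly and keep the coverslip wet.

So we can go ahead. We'd allow about 48 hours in stripped medium, treat subconfluent cells for a fixed period, say 48 hours with daily renewal, and stain all arms together. We'd pick fields using a DNA stain and image whole nuclei at roughly 0.3 µm steps. Before scoring, we'd define an invagination, perhaps as a lamin-positive structure continuous with the rim and extending at least 1 µm inward, and exclude mitotic or dying cells. Each run gives one mean count per arm, so we'd plot three points per arm and compare each with its own run's vehicle. A consistent rise means that treatment increases invaginations under these conditions. Comparing the combination with each single hormone shows whether the second adds anything, while small differences that change direction between runs leave an effect undemonstrated.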